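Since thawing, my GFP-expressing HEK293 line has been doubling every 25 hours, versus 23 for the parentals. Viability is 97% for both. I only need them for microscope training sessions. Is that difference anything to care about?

No, that's nothing to worry about. A two-hour difference is within the usual variation of cell counting, and both doubling times are normal for HEK293. Even if it is real, a slight slowdown is common after thawing or in a line expressing a transgene, and 97% viability indicates a healthy culture.

Carry on splitting them as usual. For training, seed them a day or two ahead to reach about 50 to 70% confluence, so that individual cells are easy to see. Coating glass dishes or coverslips with poly-D-lysine helps, because HEK293 cells lift easily when beginners are handling them.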